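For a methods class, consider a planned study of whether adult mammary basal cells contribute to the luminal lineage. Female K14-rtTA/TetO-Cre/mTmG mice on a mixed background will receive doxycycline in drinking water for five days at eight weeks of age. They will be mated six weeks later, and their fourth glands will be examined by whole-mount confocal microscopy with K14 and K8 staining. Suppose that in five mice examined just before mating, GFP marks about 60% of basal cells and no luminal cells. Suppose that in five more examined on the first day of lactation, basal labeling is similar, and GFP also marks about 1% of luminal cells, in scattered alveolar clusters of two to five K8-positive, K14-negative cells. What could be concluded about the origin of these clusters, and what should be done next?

The tempting reading is that basal cells labeled at eight weeks produced luminal cells during pregnancy. That requires all recombination to have occurred around the doxycycline pulse, because GFP records Cre activity whenever it happens.

Direct luminal labeling during the pulse is disfavored by the negative glands before mating, although a few missed cells could have expanded. Lingering doxycycline is unlikely after six weeks. Membrane GFP from thin myoepithelial processes can appear to outline luminal neighbors, but confocal identification of K8-positive, K14-negative clusters argues against that.

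Recombination without doxycycline is harder to dismiss. TetO-Cre can leak, rtTA has some uninduced activity, and pregnancy could alter transgene expression or briefly activate the K14 promoter in alveolar cells. A luminal cell recombining then and dividing once or a few times would leave just such a small cluster. Absence of K14 protein at lactation would not exclude this history. Nor would the clean glands before mating, which had never experienced pregnancy, or the stable basal labeling, since a small increase would be lost against 60%.

Cluster size does not settle the matter. Alveolar growth involves extensive proliferation, so two to five cells suggests a late event, but that could be either late recombination or late conversion of a basal cell.

The clusters therefore show that labeled luminal cells appeared between mating and lactation, but their basal origin is not established. The next step is to examine triple-transgenic littermates that never receive doxycycline, mated at the same age and scored identically on the first day of lactation alongside pulsed mice. Littermates matter because leakiness may vary on a mixed background. A similar cluster frequency would indicate pulse-independent recombination, whereas their absence would support, without proving, a small basal contribution. Clusters in the untreated mice seem somewhat more likely than not, though that expectation is tentative.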